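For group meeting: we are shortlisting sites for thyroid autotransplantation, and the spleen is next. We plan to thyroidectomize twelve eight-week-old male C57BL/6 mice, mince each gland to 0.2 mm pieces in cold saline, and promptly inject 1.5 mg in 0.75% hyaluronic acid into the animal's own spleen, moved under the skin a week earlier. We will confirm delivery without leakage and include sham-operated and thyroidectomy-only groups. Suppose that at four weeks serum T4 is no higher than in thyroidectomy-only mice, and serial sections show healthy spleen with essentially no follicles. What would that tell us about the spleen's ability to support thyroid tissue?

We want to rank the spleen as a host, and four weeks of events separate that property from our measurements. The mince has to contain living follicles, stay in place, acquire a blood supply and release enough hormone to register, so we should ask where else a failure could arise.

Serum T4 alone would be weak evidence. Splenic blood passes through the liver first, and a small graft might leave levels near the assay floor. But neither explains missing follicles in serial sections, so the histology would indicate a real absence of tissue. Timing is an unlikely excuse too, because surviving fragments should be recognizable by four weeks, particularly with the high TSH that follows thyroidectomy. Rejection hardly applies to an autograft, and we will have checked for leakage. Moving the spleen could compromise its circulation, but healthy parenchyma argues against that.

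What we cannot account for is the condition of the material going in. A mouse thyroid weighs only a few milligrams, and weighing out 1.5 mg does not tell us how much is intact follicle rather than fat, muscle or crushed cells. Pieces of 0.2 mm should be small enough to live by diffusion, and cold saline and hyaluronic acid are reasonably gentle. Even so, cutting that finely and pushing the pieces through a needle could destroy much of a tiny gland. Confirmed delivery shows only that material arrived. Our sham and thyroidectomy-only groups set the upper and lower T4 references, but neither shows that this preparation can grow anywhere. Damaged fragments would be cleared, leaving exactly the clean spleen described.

So do we actually need pieces this small? Their advantage lasts only until blood flow returns, while every extra cut opens more follicles. That makes size worth questioning, though it cannot tell us the right one. For that we depend on experimental findings, which are so far limited: perfusion in the spleen returns in roughly two days, and fine mincing appears to be a greater danger than central hypoxia. Pieces of 0.2 mm can be lost entirely while those of 0.5–0.7 mm keep their follicles. Findings are mixed across labs and the explanation is untested, so this needs checking in our hands.

We would not drop the spleen on the result described, since our fragments may simply be too small. We will split the grafted mice between 0.2 mm and 0.7 mm pieces at equal mass, using a 20G needle, through which the larger pieces can deform. If those cause bleeding, we will use 0.5 mm pieces and a 23G needle.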